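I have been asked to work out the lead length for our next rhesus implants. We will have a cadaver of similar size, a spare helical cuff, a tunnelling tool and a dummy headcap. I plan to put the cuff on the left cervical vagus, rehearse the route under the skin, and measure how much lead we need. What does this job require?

Above all, I must measure the route with the head turned and flexed, allowing for a strain relief loop. For a live stimulation implant, I would first separate the sympathetic trunk, because it runs beside the rhesus left vagus, sometimes merges with it, and can receive current from the same cuff. But this is a cadaver, and I only need a length and a route. Enclosed sympathetic tissue cannot alter either. I will leave the sheath closed, cuff at the usual level, tunnel to the headcap and write down the length.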